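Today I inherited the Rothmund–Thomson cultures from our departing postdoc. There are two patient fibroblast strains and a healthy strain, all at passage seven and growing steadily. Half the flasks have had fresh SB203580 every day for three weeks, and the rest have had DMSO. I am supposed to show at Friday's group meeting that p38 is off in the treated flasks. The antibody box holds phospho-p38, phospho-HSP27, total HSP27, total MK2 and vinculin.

I should blot for total MK2 and see whether treatment removes its upper band. Since p38 acts directly on MK2, that slower, activated form tells me whether the kinase is still working.

It is tempting to reach for phospho-HSP27, but Ser82 is open to other kinases. In Rothmund–Thomson cells the signal can survive effective inhibition, and a tidy decrease in the healthy strain would not vouch for the other two. Phospho-p38 will not help either, as the drug stops catalysis without having to stop p38 from being phosphorylated.

So I will lyse all six cultures tomorrow and run the gel long enough to spread out 45–50 kDa. Vinculin sits safely above that. For each strain, I need two MK2 bands in DMSO and only the bottom one in drug. A single band in DMSO would leave the question open.

Leftover lysate can go to both HSP27 antibodies, since little is known about how widely the discrepancy occurs. If the readouts disagree, Friday's conclusion will follow MK2.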